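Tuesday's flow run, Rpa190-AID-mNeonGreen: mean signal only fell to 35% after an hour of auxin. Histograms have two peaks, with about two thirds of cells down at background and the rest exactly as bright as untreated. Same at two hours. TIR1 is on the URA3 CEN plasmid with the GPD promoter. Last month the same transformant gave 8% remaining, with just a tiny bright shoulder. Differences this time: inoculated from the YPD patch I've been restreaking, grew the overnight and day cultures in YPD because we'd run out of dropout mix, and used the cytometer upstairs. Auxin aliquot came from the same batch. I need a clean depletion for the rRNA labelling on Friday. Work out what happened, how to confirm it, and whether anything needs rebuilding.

About a third of the cells almost certainly lost the TIR1 plasmid during unselected growth in YPD. That explains the fully bright peak, whereas weak auxin or a different cytometer wouldn't split the population. Nothing should need rebuilding.

To confirm, I'll plate about 200 cells from the culture or patch on YPD and replica plate to SC-Ura, expecting roughly a third to fail.

Friday can't wait for that, so I'll borrow dropout mix today, inoculate SC-Ura from the freezer stock (or the patch, if necessary), and keep selection throughout. On Thursday I'll repeat the one-hour test, looking for about 8% remaining, and on Friday I'll check an aliquot of the labelling culture.

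A tiny bright shoulder is normal even under selection. If those cells contribute too much labelled rRNA, I'll integrate TIR1 for later experiments.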